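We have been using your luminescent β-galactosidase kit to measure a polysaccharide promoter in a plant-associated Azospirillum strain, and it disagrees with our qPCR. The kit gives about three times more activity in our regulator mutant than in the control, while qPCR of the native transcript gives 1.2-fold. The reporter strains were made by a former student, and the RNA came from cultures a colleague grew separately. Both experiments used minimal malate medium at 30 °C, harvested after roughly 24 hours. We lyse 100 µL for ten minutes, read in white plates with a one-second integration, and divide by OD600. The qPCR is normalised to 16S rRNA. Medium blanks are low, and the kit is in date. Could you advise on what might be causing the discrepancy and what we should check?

The likeliest cause is that the two experiments sampled different physiological states. β-galactosidase is stable and accumulates, whereas mRNA reflects the last few minutes, so an earlier difference may have faded by 24 hours. Separately grown cultures add to this, as Azospirillum is sensitive to aeration and malate depletion.

Grow three independent cultures of each reporter strain and split each for both assays during exponential growth and at 24 hours, stabilising the RNA immediately. Measure lacZ mRNA as well as the native transcript, then check the following:

- If the assays now agree, timing, culture or strain differences were responsible. Check whether the reporter strains, unlike your colleague's, have a polysaccharide gene disrupted, either to reduce clumping or by the fusion itself. Even when shared by mutant and control, that could change the regulator's apparent effect. This is uncertain in Azospirillum, so compare with an intact pair and use its ratio.
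- If only lacZ mRNA is raised, suspect the construct or different transcript stability. Sequence the fusion, compare copy number and rebuild both strains if needed.
- If neither transcript is raised at either time, check normalisation. Flocculation distorts OD600, so use lysate protein. Also replace 16S, which is very abundant and varies with growth, with two validated reference genes, and include no-RT controls.
- To check the luminescence assay, include both strains without lacZ, compare 10 and 30 minute lysis, and confirm that diluted lysates read proportionally. Medium blanks cannot reveal endogenous activity or unequal lysis.

If a difference persists, rely on the validated qPCR for native transcript levels, and check whether your fusion is translational, since it could be detecting real regulation of translation.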